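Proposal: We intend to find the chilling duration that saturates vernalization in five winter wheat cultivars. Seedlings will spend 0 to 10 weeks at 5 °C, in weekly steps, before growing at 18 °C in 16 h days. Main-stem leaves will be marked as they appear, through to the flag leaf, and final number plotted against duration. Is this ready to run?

Review: Heat undoing the cold treatment is not a concern at 18 °C.

The plan does read flowering through a second trait, which is unsafe if that trait can stay put while flowering changes. This happens in timothy, where level leaf counts can conceal a strong need for cold.

Your plants, however, are winter wheat. The main apex makes leaves until it switches to making an ear, so an earlier switch gives fewer leaves. The decline with chilling is well established in this crop.

Run it as written. Plot each cultivar's mean final leaf number, and take saturation as the duration beyond which it stops falling.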